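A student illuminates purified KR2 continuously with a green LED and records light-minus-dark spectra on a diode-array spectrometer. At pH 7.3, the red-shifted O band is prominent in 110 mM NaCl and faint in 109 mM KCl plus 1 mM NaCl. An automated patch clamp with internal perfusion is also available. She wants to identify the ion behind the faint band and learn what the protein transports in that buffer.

**1. Most people would first credit the faint band to the remaining sodium. Why is that unsafe, and what comparison is needed?**

That reading assumes potassium does nothing, yet KR2 transports it weakly at around 100 mM. Continuous illumination drives the same pump as a flash does, so the ambiguity remains. She needs a third cuvette containing 1 mM NaCl and 109 mM chloride salt of N-methyl-D-glucamine (NMG), a non-transported cation. With pH, ionic strength, protein and light held equal, the potassium contribution is O(KCl) − O(NMG). She should expect almost no band in NMG, and a growing band as she exchanges NMG for potassium at constant sodium. Reports differ between laboratories, so she must check this dependence herself.

**2. Does losing most of the band mean that protons have taken over?**

No. At low sodium, moving to pH 9 can restore O while hardly altering current kinetics. One proposal is that sodium-free O resembles the dark state and cancels on subtraction. Residual sodium may also matter at that pH. To test protons, she should step internal pH from 6 to 9 in low-sodium NMG solution, alongside a known proton pump. If only the control's stationary current responds, proton pumping is unsupported, though a very high affinity route is not excluded.

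**3. How can she connect the band to transport?**

She should perfuse the three cation mixtures on the intracellular side under whole-cell voltage clamp, adding trafficking signals to both termini if currents are too small. A two-exponential fit after light-off gives amplitudes A and time constants τ, with mean τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). A larger stationary current and shorter mean τ in potassium than in NMG support potassium pumping. Finally, she should compare flash-induced spectra and currents at identical sodium and pH, weighting each electrical component by its charge, Aτ.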